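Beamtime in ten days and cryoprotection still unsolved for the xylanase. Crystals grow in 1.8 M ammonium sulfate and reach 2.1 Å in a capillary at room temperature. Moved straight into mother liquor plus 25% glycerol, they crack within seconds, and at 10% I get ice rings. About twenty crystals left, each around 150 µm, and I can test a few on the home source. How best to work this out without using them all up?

My first choice would be sodium malonate, which usually suits crystals grown in ammonium sulfate and cryoprotects well. The cracking is most likely osmotic shock from the sudden glycerol jump, and 2.1 Å at room temperature says the crystals themselves are good.

1. Screen solutions without crystals first. Cool loops of 2.0, 2.5 and 3.0 M malonate at your growth pH, and mother liquor with 15, 18 and 20% glycerol or 20 to 25% sucrose. Shoot them on the home source and use slightly more than the lowest ice-free concentration. Keep the sulfate at 1.8 M in the glycerol and sucrose mixes, since simply adding stock dilutes it and can dissolve crystals.
2. Spend two of your poorest crystals on malonate. Transfer into about 2 M, watch for a minute, then move briefly to the final concentration and plunge.
3. Try two with gradual glycerol or sucrose, rising in 5% steps of about a minute each. Exchange liquid around the crystal to save handling, and cover the drop between additions. If cracks appear even then, abandon that additive.
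4. If neither works, try two in Paratone or perfluoropolyether oil, drawing off all the surface mother liquor before cooling. This avoids osmotic shock altogether. Lithium sulfate at around 2 M is another good option.
5. Take two images 90° apart from each, comparing resolution, spot shape and ice with your capillary data. Before discarding a poor one, anneal it by blocking the cold stream for about three seconds.

Stop once a method gives clean spots near 2.1 Å, and cool eight to ten that way in loops that just fit. Save any good test crystals under nitrogen, and leave a few in their drops.

Set up seeded trays today too, some with 5 to 10% glycerol, since crystals grown in it often tolerate more. As insurance, collect a full capillary dataset at home and ask whether the beamline supports room-temperature collection.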